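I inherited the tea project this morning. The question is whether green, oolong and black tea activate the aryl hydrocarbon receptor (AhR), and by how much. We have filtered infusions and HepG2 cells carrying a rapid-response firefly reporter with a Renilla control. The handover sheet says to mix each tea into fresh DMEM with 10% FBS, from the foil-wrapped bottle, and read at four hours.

The fresh DMEM is what catches my eye. Foil or no foil, it can activate AhR to some two or three hundred times the saline baseline. I cannot count on FBS to cancel that, since its damping swings from modest to almost total. I would be dividing every tea by a large, wandering number.

I will therefore seed today, rinse tomorrow, and give each well 100 µL of warm calcium- and magnesium-free PBS containing tea. My pilot will dilute downward from 10% to avoid toxicity and saturation. Solvent-matched vehicle, teas and a reference agonist each get three wells, plus three with 10 µM CH-223191 to block AhR. After four hours at 37°C, I will make sure the cells are still attached, lyse, and express firefly/Renilla relative to the vehicle mean.

I also need a plate in pure adult human serum with its own controls, since switching fluids could change which tea wins. These background estimates rest on little replication, so I will compare vehicle in all three fluids on several days.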